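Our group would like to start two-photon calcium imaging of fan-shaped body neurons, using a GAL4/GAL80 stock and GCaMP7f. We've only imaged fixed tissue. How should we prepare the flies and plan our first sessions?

Start with head-fixed flies and one reliable stimulus, leaving walking experiments for later. Confirm GCaMP expression in your stock first, ideally adding tdTomato for finding cells and correcting motion. Check in stained brains which cell types remain labeled, since GAL80 can miss groups it should silence, and any overlapping fibers would mix into your signal.

Cold-anesthetize three- to seven-day-old females and UV-glue them into a holder, with the head tilted to expose its back. Open the posterior cuticle under oxygenated fly saline and remove overlying fat and air sacs. Immobilize the proboscis, and cut muscle 16 if the brain pulses.

Use a 20x to 40x water-dipping objective at 920 nm, starting around 10 mW at the sample and 5 to 10 frames or volumes per second.

Spend the first sessions getting stable 20-minute recordings. Many fan-shaped body neurons are quiet at rest, so finish with high-potassium saline to check that they can respond.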